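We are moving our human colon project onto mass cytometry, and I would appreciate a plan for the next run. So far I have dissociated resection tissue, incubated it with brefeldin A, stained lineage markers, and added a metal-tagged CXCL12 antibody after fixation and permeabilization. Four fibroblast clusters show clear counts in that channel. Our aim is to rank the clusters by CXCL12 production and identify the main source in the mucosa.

The essential addition is an aliquot stained for CXCL12 while the cells are intact. The instrument counts metal wherever it sits on a cell, and CXCL12 binds surface receptors and heparan sulfate. A cluster that captures it can therefore outrank one that makes it. Brefeldin A does not clear bound ligand, and an isotype cannot flag staining that is specific.

1. Add brefeldin A from the start of digestion, allowing about four hours including the later incubation.
2. Divide each specimen. Stain one portion for CXCL12 intact and cold, then fix and permeabilize it. Stain the other after permeabilization. Use the same conjugate, concentration and acquisition settings, with a background control for each portion.
3. Define clusters without the CXCL12 channel. Using untransformed median counts, subtract background to obtain S for the intact stain and T for the permeabilized stain. For each cluster in each specimen, internal signal is about T − S and surface fraction is about S/T.
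4. Check the estimate, because fixation changes staining. In another portion, cover surface epitopes with unlabeled antibody of the same clone before staining internally.
5. Rank clusters on internal signal, then examine their transcripts by single-cell RNA sequencing or qPCR on matching sorted populations. Reserve cells beforehand. This matters because protein inside a cell may have been endocytosed.
6. Assess endothelium and the other compartments before declaring a main source.

Count a cluster as a producer when internal protein and RNA agree. Mostly surface signal with little RNA points to capture, although it does not rule out some synthesis or tell you who supplied the protein.

The subtraction is not a validated correction, and evidence that subsets differ in capture is limited to CXCL12 in one mouse tumor model. Your own surface fractions will show how much it matters in colon.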